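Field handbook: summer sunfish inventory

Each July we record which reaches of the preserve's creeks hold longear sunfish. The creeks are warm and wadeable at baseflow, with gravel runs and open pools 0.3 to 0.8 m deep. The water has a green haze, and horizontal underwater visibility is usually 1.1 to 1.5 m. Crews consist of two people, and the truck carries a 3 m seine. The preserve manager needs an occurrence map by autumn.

1. Measure visibility, and snorkel if it exceeds 1 m. Haze lowers seine detection too, so a net offers no escape from it. Depth, up to about 0.4 m, helps only the snorkeler.
2. Cover 100 to 200 m in good daylight, heading upstream in lanes at about 2 m per minute. Walk and scan the shallows so that no habitat is skipped.
3. At some reaches, seine as well, but only afterward, because hauling disturbs the habitat. Snorkeling often detects chub, dace and bass two to three times as often as a small seine, but that advantage needs checking for sunfish.
4. Visit at least twice, logging clarity, depth, velocity and temperature. Repeats let you estimate how often fish are overlooked.
5. Fit an occupancy model with method, those covariates and depth squared, letting clarity and depth effects differ by method. For detection probability p, add visits until the chance of k straight misses, (1 − p)^k, is acceptable.
6. Use capture gear when visibility is under 1 m, water is too shallow, or juveniles need identifying in hand, since sightings then become unreliable.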